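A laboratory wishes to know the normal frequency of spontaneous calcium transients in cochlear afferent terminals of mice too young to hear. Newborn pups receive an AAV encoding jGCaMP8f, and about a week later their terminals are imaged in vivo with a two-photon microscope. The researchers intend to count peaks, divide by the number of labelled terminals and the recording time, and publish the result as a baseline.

Question 1. Why might this calculation mislead, although it includes only labelled terminals?

Answer. A terminal can be bright enough to outline yet too dim to reveal small transients. Those events never enter the numerator, and no denominator restores them. The rate may come out roughly ten times below a transgenic estimate.

Question 2. How should the baseline be obtained?

Answer. Use a transgenic such as Snap25-GCaMP6s, because having enough indicator matters more than having the latest one. Keep the cochlear duct sealed and image both sides of the hair cells for at least five minutes. In baseline-normalised traces, count peaks taller than two standard deviations and broader than 200 ms at half maximum. Divide each terminal's count by the time observed.

Question 3. Does it follow that all viral labelling is unsuitable?

Answer. No. It can show whether a knockout abolishes activity when both groups are injected alike. Evidence for the shortfall is also sparse, and expression has not been isolated as its cause. Another vector may work, which you can establish by comparing its rates with a transgenic reference.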